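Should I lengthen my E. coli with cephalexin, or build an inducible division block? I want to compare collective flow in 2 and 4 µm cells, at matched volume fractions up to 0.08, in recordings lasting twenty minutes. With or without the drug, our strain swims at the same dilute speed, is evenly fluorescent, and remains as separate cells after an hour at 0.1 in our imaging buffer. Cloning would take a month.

Best answer: People usually fear that the drug harms motility, but your matching speeds answer that.

A subtler issue with any tool for changing shape is that it may also change interactions, which measurements on lone cells miss. Cephalexin can considerably boost clumping by Antigen 43, and where it does, both lengths should be studied in a validated deletion of its gene, flu. Otherwise adhesion gets mistaken for an effect of aspect ratio.

For that to happen, cells must actually stick together under the conditions of the experiment. Yours stay separate at both lengths, in the same buffer, at a higher density and for longer than you need. A strain like that needs no deletion, and a month of cloning would solve no problem you have. Use cephalexin on your present strain and run the matched series.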